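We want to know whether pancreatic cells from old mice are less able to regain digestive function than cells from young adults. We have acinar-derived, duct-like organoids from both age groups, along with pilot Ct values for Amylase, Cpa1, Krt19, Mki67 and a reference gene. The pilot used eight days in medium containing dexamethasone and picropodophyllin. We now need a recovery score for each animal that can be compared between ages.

Most people would take the day 8 enzyme level under constant treatment as the score. To see why that misleads, consider what produces the number.

Early on, dexamethasone and picropodophyllin start redifferentiation. Past day 4, both restrain Amylase, and dexamethasone also restrains Cpa1. Expression under constant treatment therefore equals expression after withdrawal divided by a suppression factor, S. Unless S is identical in both age groups, an apparent age effect mixes recovery with sensitivity to late drug exposure. Krt19 and Mki67 cannot separate these, as they decrease on either schedule.

Now define ΔCt as target Ct minus reference Ct. Each PCR cycle roughly doubles the product, so expression is proportional to 2^(−ΔCt). Dividing expression in withdrawn wells by expression in wells given a drug back yields:

S = 2^(ΔCt of add-back − ΔCt of withdrawal).

A gap of one cycle thus means that late exposure halves expression. The design follows from removing this factor.

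1. Match the animals' organoids at an early passage, since passaging itself weakens recovery.
2. Supply EGF-free differentiation base with 10 µM dexamethasone plus 0.2 µM picropodophyllin on days 0 and 2.
3. Change completely to base without the pair on days 4 and 6. These are the wells to score.
4. In sister wells, return each drug separately for days 4–8 to estimate its S. Keep base-only and constant-treatment controls too.
5. Extract RNA on days 0, 4 and 8.
6. For Amylase and Cpa1, report day 8 expression and the score 2^(ΔCt of day 0 − ΔCt of day 8). Compare ages on the log scale, with the mouse as the replicate.
7. Test ceruletide-stimulated amylase secretion before drawing conclusions about function.

The score describes partial recovery under one schedule, which may not be optimal. Little is known about how S varies between animals, so measure it at both ages.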